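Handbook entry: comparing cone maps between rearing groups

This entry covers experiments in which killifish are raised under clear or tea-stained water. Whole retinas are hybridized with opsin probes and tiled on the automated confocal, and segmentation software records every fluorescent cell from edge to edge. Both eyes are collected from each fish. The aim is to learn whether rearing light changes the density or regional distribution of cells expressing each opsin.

1. Reserve one oriented eye per fish for fixation without hybridization. Hybridization appears to remove photoreceptors, and even a complete scan cannot detect absent cells. Uneven loss could pass for an effect of rearing light.

2. Scan the hybridized retina in fluorescence and transmitted light. Score the labelled cone type and its positive fraction in intact areas of every region. Do this for each group, because lighting may change expression.

3. Where an opsin fills a recognizable cone type, take its density from the unhybridized retina. This step matters most. Segment by shape, verify some tiles by hand, and divide counts by area. Count a double cone once if only one member expresses the opsin, or the density will double.

4. Compare groups using these smoothed maps, because their peaks have escaped hybridization damage.

5. Record regional ratios of labelled to morphological density. Evidence on the loss is sparse, and no borrowed correction is safe. Values below one suggest loss or failed labelling, though shrinkage can conceal both.

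6. For opsins confined to some identical-looking cones, map the fluorescence in several fish, because shape cannot identify them. Flag those densities as likely underestimates.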